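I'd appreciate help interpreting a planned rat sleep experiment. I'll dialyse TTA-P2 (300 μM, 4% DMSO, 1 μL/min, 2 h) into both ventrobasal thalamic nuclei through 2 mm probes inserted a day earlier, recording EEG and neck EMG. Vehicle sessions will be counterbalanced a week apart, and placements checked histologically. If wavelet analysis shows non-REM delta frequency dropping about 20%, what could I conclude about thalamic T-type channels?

I'll start with what a relay neuron near the probe experiences. It has had a day to recover from insertion, and any remaining injury or DMSO exposure is shared with the vehicle session. As the rat falls asleep, the cell hyperpolarises and its T-type channels become available for bursting. Only a fraction of the drug crosses the membrane, perhaps giving tens of micromolar nearby, but that far exceeds the tens to hundreds of nanomolar needed for block. Over tens of minutes, the cell loses its bursts while remaining able to fire tonically.

What about cells farther away? Unhindered by binding, a small molecule would diffuse roughly 1 to 2 mm through tissue in two hours. TTA-P2 is lipophilic, so tissue binding slows it, while dilution and clearance steepen the gradient. I'd expect it to reach the adjacent reticular nucleus and neighbouring relay nuclei, but those are still thalamus. To overturn a thalamic interpretation, it would need to block a substantial cortical population several millimetres away. That seems unlikely, especially if slowing emerges within the first hour.

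I also wonder whether the rat is still in the state being measured, since losing bursts could alter spindles and sleep depth. A 20% shift could arise from misclassified quiet waking only if many epochs were affected. EMG and persisting large slow waves should make that uncommon, provided scoring doesn't depend on spindles.

I would conclude that thalamic T-type channels help set the frequency of natural non-REM delta waves and are needed for their normal pace, consistent with thalamic bursts helping to time cortical slow activity. I'd attribute the effect to block in and around the ventrobasal complex. The result would not isolate that nucleus, distinguish relay from reticular channels, or show that the thalamus generates delta on its own.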